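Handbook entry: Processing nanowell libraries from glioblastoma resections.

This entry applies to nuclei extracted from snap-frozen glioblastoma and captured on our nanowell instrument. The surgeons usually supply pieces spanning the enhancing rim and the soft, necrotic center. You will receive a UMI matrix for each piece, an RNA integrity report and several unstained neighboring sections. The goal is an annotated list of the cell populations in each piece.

1. Set the mitochondrial ceiling near 50%, calculated as 100 × mitochondrial UMIs / total UMIs. Death within a tumor can raise this value whatever instrument captures the nuclei, so the customary 5% can erase much of the malignant population.
2. Before applying it, correct ambient RNA, remove doublets and require roughly 500 UMIs and 300 genes, adjusted per library. Debris still needs removing.
3. Record each piece's losses at 5%, 10% and 20% to expose uneven filtering.
4. Regress out the percentage in SCTransform and cluster. Subcluster any remaining high-mitochondrial group, because it can conceal several cell types. Check lineage, proliferation and inferred copy number.
5. Consult the tissue. A RIN of 7 or more is reassuring, but cleaved caspase-3 staining or a sharply bounded mitochondrial zone in spatial data counts for more, since neither involves isolating nuclei.
6. Retain supported populations and delete low-complexity clusters lacking a lineage. Tighten the ceiling if the signal follows poor preparations.
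7. Report results with and without these nuclei, because 50% is a lightly tested precedent from thyroid cancer.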